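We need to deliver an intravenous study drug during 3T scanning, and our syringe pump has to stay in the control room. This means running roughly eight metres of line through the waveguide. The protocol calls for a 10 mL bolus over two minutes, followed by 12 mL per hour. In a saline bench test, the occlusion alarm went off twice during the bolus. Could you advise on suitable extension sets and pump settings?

The likeliest cause is that narrow tubing is pushing the pressure over the alarm limit. Your bolus runs at 300 mL per hour, 25 times the maintenance rate. I'd use stiff, low-compliance, drug-compatible extension tubing of about 1.5 mm internal diameter, with Luer locks, few joins and no metal parts. With saline, eight metres costs only about 40 mmHg at that bore, compared with 200 mmHg at 1 mm and over 3,000 mmHg at 0.5 mm.

If your tubing is already wide, look for a kink at the waveguide, a partly closed clamp, or a restrictive filter or valve. Anti-siphon valves alone can add 100 mmHg or more. Run at 300 mL per hour and add components one at a time, ending with the cannula, ideally 20 gauge, to see where the pressure jumps.

Program 10 mL at 300 mL per hour, then 12 mL per hour, and confirm that the selected syringe brand and size are correct. Set the alarm roughly 100 to 150 mmHg above the measured bolus pressure, within component ratings and local policy. Avoid simply choosing the maximum, which delays detection of a blockage. Clamp the line on the bench to time the alarm at 12 mL per hour, and lower the limit after the bolus if needed.

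The wider line holds about 14 mL, more than your entire bolus. Prime it with drug up to the cannula connection before attaching it, and ask pharmacy for the extra volume. Never flush that line into the participant, as this would deliver a second bolus. If drug is scarce, 1 mm tubing holds about 6 mL, provided the pressure is acceptable.

Have the study clinician and MR safety lead approve the setup after three alarm-free runs at scanner height, weighing the output to confirm 10 g of saline in two minutes. If it still fails, borrow an MR Conditional pump rated for 3T and use a short line.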